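A low reading for oxidised glutathione is easily taken to mean that a blood sample contains little. Yet samples extracted with dichloromethane can read about half their true value against unextracted standards. Some solvent probably stays dissolved in the extract and slows the enzyme on which the assay depends.

In general, an enzyme's output reflects both its substrate and whatever the preparation delivers alongside it. A hindered enzyme can therefore pass for a biological finding.

**Worked case**

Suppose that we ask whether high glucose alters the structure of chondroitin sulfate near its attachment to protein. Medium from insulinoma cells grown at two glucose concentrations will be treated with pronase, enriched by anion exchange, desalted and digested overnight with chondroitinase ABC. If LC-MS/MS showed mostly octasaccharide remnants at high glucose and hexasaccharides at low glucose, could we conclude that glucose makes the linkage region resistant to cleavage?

The inference assumes that the enzyme works equally well in two separately prepared extracts, although each brings its own impurities. Chondroitinase corresponds to the glutathione assay's enzyme, and the counterpart of the solvent is nucleic acid, which anion exchange concentrates from the medium. Here the inhibition is known, and can leave octasaccharides predominant after a whole night. If high-glucose cultures simply released more nucleic acid, identical chains could appear resistant. The conclusion would be premature.

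The blood assay can switch solvents, but this inhibitor comes with the sample and must be removed. Split each desalted preparation and give one half benzonase for two hours at 37 °C, at pH 8.0 with 2 mM MgCl2 and 1 mM CaCl2. Heat and ultrafilter both halves before adding chondroitinase. Search for hexasaccharides and longer forms in steps of 379.1115 Da, allowing for sulfates, and consider a structural explanation only if the difference survives nuclease treatment.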